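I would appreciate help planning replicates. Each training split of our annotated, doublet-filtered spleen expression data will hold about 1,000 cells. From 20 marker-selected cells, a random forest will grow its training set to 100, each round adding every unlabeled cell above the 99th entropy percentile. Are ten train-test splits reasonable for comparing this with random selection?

A percentile rule makes me ask whether the most difficult examples are being passed over. Rules that skip them and also narrow the sample can teach less than chance does, probably because of that double loss. This is the concern with picking cells around the 75th percentile, which falls below random selection on cleaned data.

Your rule skips nothing at the top. One percent of your pool is nine or ten cells, so taking everything above the cutoff simply takes the most uncertain handful. With doublets removed separately, that is the standard approach, and it generally beats random labeling. Go ahead with ten splits, retrain after each round, give both methods 100 labels, and report their paired differences in held-out balanced accuracy.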